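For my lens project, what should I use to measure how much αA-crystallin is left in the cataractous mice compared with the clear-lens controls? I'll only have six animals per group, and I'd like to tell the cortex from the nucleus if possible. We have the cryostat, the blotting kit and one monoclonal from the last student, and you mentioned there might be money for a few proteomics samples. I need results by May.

I'd use Western blots of soluble and insoluble fractions from dissected cortex and nucleus. In cataract, αA-crystallin often becomes insoluble or truncated, so a soluble extract alone can make it look lost.

- Test the monoclonal on spare lenses now and check its epitope. A C-terminal antibody misses clipped forms, in which case buy a polyclonal that distinguishes αA from αB.
- Weigh one lens per mouse, remove the capsule and peel the soft cortex from the firm nucleus. Practice first, as cataracts change the texture.
- Homogenize each part in about 100 µl of buffer with protease inhibitors, spin at 16,000 g for 20 minutes at 4°C, and dissolve the pellet in 8 M urea without heating.
- Find the linear range on a 15% gel, starting around 0.1 to 1 µg, because crystallins saturate easily. Use a total protein stain and a pooled reference on every blot.
- Track volumes so you can report the amount per region and percent insoluble for each mouse.

Freeze the other lenses, keeping a couple for cryosections. Staining shows location but quantifies poorly in the dense nucleus. Aggregation may also hide your monoclonal's epitope in sections, so before calling a dim region depleted, check it against the blots or an antibody to a distant epitope. Six per group should reveal large changes, though subtle ones may escape you.

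Save proteomics for identifying unexpected bands or replacing a failed antibody, and ask the facility now about turnaround before May.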